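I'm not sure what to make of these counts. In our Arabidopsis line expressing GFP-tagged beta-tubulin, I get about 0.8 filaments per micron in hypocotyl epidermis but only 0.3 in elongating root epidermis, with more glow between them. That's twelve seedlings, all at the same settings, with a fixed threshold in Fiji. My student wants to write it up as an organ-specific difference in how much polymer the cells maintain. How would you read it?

I'd read it as a difference in detectable filaments, and wouldn't claim a polymer difference yet. GFP-tubulin often incorporates poorly into root microtubules, and a fixed threshold turns poor contrast into low counts. Twelve seedlings show that the effect is reproducible, but they would all share that bias.

There are three explanations worth testing, likeliest first:

1. The reporter behaves differently between organs. GFP-TUB4, for example, labels shoot microtubules but stays largely cytosolic in roots, giving few filaments and more glow even with an intact array. Expression relative to native tubulins also affects how brightly each microtubule is labelled. Check with an independent marker or, better, anti-tubulin immunostaining that includes wild-type seedlings.

2. Background is hiding filaments. Elongating root cells have more cytoplasm near the cortex than highly vacuolated hypocotyl cells, so free GFP-tubulin contributes more glow. Thresholding can then merge neighbours or miss faint ones. Use only the outer cortical slices, subtract local background and count peaks along a line perpendicular to the array.

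3. The roots are losing polymer on the slide. They are easily squashed or dried, which gives both fewer filaments and more glow. Mount in liquid medium with spacers, and compare images taken immediately and 20 minutes later.

Start with the images you have. Overlay the threshold masks on the raw data and count line profile peaks by hand in about five cells per organ. If the masks miss visible root filaments or the gap narrows, the analysis is responsible for at least part of it. Elongating root cells normally have dense transverse arrays, so one filament every three microns is suspiciously sparse.

If immunostaining shows dense root arrays that GFP misses and you need live counts, try GFP-TUB4 with the T166A substitution under its own promoter. It incorporates much better in roots, probably because it lacks a phosphorylation site. It could also alter the array, so check density and root growth against wild type.

If the gap survives fresh mounts and immunostaining, it's worth reporting as a difference in cortical array density, with organs compared within each seedling and seedlings as the replicates. Even then, a bundle counts as one filament, so a claim about polymer amount needs calibrated intensities or electron microscopy. For now, your student can write that fewer GFP-labelled filaments were resolved in root epidermis, against a higher diffuse background.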